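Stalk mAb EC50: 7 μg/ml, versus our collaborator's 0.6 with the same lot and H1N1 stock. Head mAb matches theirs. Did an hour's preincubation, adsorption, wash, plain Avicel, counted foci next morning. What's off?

My best bet is that you wash the antibody away, while your collaborator keeps it in the overlay. Head antibodies generally block attachment, so preincubation is enough. Stalk antibodies act later, blocking fusion and also hindering HA cleavage and release. A multicellular focus needs spread as well as entry, so much of their potency can depend on being in the overlay, and washout could explain a gap as large as yours.

Ask what goes into their overlay, then run the stalk titration on one plate with plain Avicel versus Avicel containing matching final antibody concentrations. Threefold steps from 30 μg/ml down to about 0.01 will cover both results, but start the plain Avicel series near 60 to define its plateau. Include the head mAb as a control. If the EC50 falls toward 0.6, you have your explanation, and should keep antibody in the overlay from now on.

Next most likely is the readout. Antibody in the overlay shrinks foci, so a size cutoff, stained area or ELISA signal can give a lower EC50 than counting every spot. Agree on a cutoff beforehand, such as five infected cells. Score the same images both ways, and match their fixation time, trypsin and cell line.

If the gap survives matched protocols, suspect your aliquot, since a shared lot doesn't guarantee the same handling. Check its A280 and test it beside a tube of theirs.

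For the comparison, mix double-strength antibody with double-strength overlay so the Avicel concentration stays constant. Report antibody timing and the focus definition with each EC50, because both numbers may be valid.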